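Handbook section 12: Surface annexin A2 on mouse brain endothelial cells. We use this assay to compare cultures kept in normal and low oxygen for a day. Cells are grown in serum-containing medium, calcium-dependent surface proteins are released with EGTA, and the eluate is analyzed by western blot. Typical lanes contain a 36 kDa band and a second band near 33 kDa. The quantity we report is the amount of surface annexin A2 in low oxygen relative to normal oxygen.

These two bands arise because annexin A2 displayed on the cell is exposed to proteases that trim its N-terminus. A chymotrypsin-like activity, probably from serum, can account for most of the 33 kDa form, and plasmin yields a product of almost the same size. Inhibiting either leaves the other at work. Measuring only the 36 kDa band then understates the surface pool.

1. **Remove the old pool when following new protein.** Use 10 mM EGTA in calcium- and magnesium-free Hank's solution for 20 minutes at 4°C. Inhibitors cannot repair protein that is already cut.
2. **Add both inhibitors as the incubation begins.** Use 30 µM chymostatin with 0.66 µM α2-antiplasmin for up to 24 hours. This step matters most, because it covers both activities. Chymostatin decays in water, so add it fresh.
3. **Keep untreated and single-inhibitor wells.** Run them on stripped and unstripped cells separately, since plasmin is easier to detect after stripping.
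4. **Elute with EGTA and use a C-terminal antibody.** It recognizes clipped and whole forms. Choose a gel that spreads out 30–36 kDa, and include lysate from stripped cells to locate the whole form.
5. **Accept only very faint signal below 36 kDa.** A lower band that has moved or tightened points to a remaining protease, even if it is weaker.
6. **Screen serum and supplement with a chromogenic chymotrypsin substrate.** Small activities can count over a day, even in 2% serum.
7. **Blot the medium.** Remove debris at 2,000×g for 5 minutes and collect membranes at 17,000×g for 30 minutes. Plasmin inhibitors, alone or in the mixture, can raise annexin A2 release and so alter apparent trafficking.

Support for this procedure is qualitative and limited to one endothelial line, with the serum origin unproven. Repeat step 3 on our mouse cells at both oxygen levels, and whenever the serum lot or medium changes.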